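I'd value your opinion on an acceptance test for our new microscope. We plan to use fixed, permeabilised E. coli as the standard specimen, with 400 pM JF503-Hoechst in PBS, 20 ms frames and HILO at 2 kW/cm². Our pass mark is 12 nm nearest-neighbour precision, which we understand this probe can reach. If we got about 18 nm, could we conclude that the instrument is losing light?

Your test credits the whole photon count to the hardware, and treats the specimen's brightness as fixed. But the light from a dye can change with its solvent conditions, even in a method that has no special buffer requirement. A dim standard and an inefficient detector then look alike.

About 18 nm is just what JF503-Hoechst can be expected to give in PBS. You might infer that half the light is going missing, and reject a sound microscope.

The 12 nm figure belongs to a different medium: 100 mM Tris, 100 mM cysteamine (MEA) and 10 mM NaCl at pH 8.0. The probe needs no switching buffer, but it is brighter in this one, for reasons not yet established. Nor should the thiol spoil your standard, since binding times remain much the same. Make the buffer fresh, set the pH after adding MEA, wash the cells three times, and repeat with probe at identical settings. Calculate precision before merging consecutive localisations, and investigate the optics if it still falls well short in Tris–MEA.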